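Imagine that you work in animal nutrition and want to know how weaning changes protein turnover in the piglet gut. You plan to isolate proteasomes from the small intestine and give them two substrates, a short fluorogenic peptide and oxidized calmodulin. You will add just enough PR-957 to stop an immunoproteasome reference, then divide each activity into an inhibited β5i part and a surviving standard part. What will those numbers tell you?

They may tell you less than their labels claim. In purified human 20S proteasomes, the β1–β2–β5i intermediate takes more PR-957 to block than immunoproteasome does. Expect that in pigs, and check it, because its surviving activity would land in your standard column.

Why the difference? Perhaps carrying β1 changes the β5i site, or perhaps a different subunit does part of the cutting. For the peptide, either could be right. For oxidized calmodulin, a second subunit probably takes part, since the human intermediate's degradation of it is only partly inhibited at 1 µM, and ten times more adds little.

So run separate titrations for each substrate on standard proteasome, immunoproteasome and this intermediate, ideally from pig. Repeat the intermediate series with a β1 inhibitor. Where your dose falls short, try a higher one that leaves standard β5 working, and test whether it recovers the intermediate's known share of a mixture's activity. If no such dose exists, or the β1 inhibitor removes the remainder, switch to a β5i activity probe. Meanwhile, label the surviving piglet activity "PR-957-resistant".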